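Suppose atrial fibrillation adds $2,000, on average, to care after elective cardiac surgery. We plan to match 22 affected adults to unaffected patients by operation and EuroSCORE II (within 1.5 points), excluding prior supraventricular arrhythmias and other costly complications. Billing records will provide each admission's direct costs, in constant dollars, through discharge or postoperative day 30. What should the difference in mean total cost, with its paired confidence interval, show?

Each paired difference contains the cost of fibrillation plus any other difference between the two admissions. Affected patients might have been costlier beforehand, but matching on operation and EuroSCORE II roughly balances procedure, age and major comorbidity, and elective admissions accrue little preoperative expense. Rivalling $2,000 would take something like an extra ward day or more per affected patient, which is unlikely to arise systematically before surgery.

The remaining steps have modest side effects. Excluding prior arrhythmias restricts the comparison to new cases, and constant dollars remove inflation. Excluding costly complications and stopping at discharge or day 30 could omit some downstream costs, but the usual drugs, monitoring and extra bed days remain captured.

Using total bills also brings in variation in theatre and implant costs. This widens the interval without shifting its centre, and matching by operation limits it.

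The difference should therefore be around $2,000, higher in the fibrillation group. With 22 pairs, the 95% interval extends about 0.44 standard deviations of the paired differences on either side. An illustrative standard deviation of $3,000 gives roughly $700 to $3,300. An observed $2,000 difference would exclude zero provided that standard deviation is below about $4,500.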